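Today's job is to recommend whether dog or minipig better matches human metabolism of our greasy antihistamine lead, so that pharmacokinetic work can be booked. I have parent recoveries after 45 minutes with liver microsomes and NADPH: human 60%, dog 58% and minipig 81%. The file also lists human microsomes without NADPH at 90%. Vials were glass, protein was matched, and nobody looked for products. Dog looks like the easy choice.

First I need dog and minipig incubations repeated with their own no-NADPH partners. For each species, I'll calculate 100 × (parent without NADPH − parent with NADPH) / starting parent and check that it exceeds replicate scatter.

Matching glass and protein doesn't make the human baseline transferable. With a hydrophobic compound, non-metabolic loss can shift by tens of points between preparations, enough to explain the dog's whole apparent turnover. Until then, I'll list both animal recoveries, mark their metabolism undetermined, and withhold even a tentative species recommendation.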